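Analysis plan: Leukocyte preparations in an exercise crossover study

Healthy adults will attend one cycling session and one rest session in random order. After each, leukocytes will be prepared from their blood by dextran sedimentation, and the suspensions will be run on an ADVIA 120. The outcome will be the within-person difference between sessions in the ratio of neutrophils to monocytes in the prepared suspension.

Ratios will be calculated from Pappenheim-stained cytospins, with at least several hundred cells classified per suspension and extra counting where monocytes are sparse. Dextran isolation lowers the neutrophil peroxidase signal, so the analyser assigns some neutrophils to monocytes and understates the ratio. Pairing cannot be assumed to cancel this error, because its size is uncertain. Microscopy is chosen for its independence from peroxidase and its use in practice, although no numerical comparison backs the choice. The instrument will supply total leukocyte concentrations only, and the paired analysis will use the slide-derived ratios.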